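Given enough area, a supposedly inert material can bind solutes through contacts that would each be negligible. Consider molecular tweezers, compounds that block protein interactions. Some stick to the Sepharose beads used to test them, so real inhibitors are missed. What was added need not be free in solution.

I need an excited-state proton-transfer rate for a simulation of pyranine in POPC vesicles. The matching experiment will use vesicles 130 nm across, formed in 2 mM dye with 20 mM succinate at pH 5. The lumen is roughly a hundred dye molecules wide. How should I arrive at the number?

That width tempts me to ignore the wall, but a volume argument assumes evenly spread dye, and weak binding would spoil it. My beads are the inner leaflet and my tweezers are pyranine. The size of the effect has to be known separately: trapped dye gives about 5 ns⁻¹, probably through membrane association, so borrowing the bulk 9 would make my simulated transfer nearly twice too fast.

The tweezers can be assayed without beads, but I must measure with my membrane present. I'll gel-filter immediately beforehand, because external dye makes the decay resemble water's, then fit the early 440–470 nm signal with the instrument response, starting from 5 ns⁻¹. That will be my effective rate for trapped dye. Any surface-transfer term needs its own measurement with a tethered probe.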